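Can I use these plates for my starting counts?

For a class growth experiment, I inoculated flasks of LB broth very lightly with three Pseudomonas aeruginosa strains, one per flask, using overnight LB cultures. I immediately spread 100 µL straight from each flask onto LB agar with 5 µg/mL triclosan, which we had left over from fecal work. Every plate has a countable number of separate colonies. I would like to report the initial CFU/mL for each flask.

Plate counts arise from the cells that can grow on the agar after whatever handling they received. With P. aeruginosa, roughly half an hour in phosphate-buffered saline can stop many viable cells from forming colonies on LB-triclosan, with some strains affected more than others. Yours went directly from broth to plate, so that exposure never occurred, and the species' natural triclosan resistance should hold. Use the plates as they are. Divide each colony count by 0.1 mL to get the starting CFU/mL, and report it without any correction.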